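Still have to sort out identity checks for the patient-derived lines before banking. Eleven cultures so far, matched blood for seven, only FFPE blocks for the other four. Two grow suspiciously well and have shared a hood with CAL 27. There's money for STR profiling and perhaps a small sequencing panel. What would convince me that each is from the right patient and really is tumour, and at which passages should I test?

You need two pieces of evidence per culture: an STR match to the patient, and a somatic alteration shared with the original tumour. STR alone will happily pass the patient's fibroblasts or normal epithelium.

1. Quarantine the two fast growers and profile them first. Compare them with CAL 27 in Cellosaurus, your own CAL 27 stock and everything else in that hood. If either matches, discard it and test the earliest frozen vial.

2. Run STR on all eleven and their references, using at least 13 loci. A match of 80% or more supports common origin, though I'd expect over 90% and also check the cultures against each other. Lost alleles are common in tumours, whereas extra alleles at several loci suggest a mixture. STR can miss contamination below about 5 to 10%.

3. For the four FFPE cases, have a pathologist mark normal and tumour areas, and extract them separately. Ask for a short-amplicon STR kit, or use SNP fingerprinting if the DNA is too degraded. Tumour alone will serve as the identity reference if there's no normal tissue.

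4. Sequence each culture alongside its tumour, with normal DNA where possible. If these are head and neck squamous cancers, cover TP53, CDKN2A, PIK3CA, NOTCH1, FAT1, CASP8 and HRAS. Shared somatic mutations at allele fractions near 50 or 100% are convincing, while low fractions suggest normal cell admixture or a subclone. If the panel is uninformative or too expensive, use shallow whole-genome sequencing for shared copy number changes. For HPV-positive tumours, confirm the same type in the culture.

Run STR at the earliest available passage, ideally 2 or 3, and on the master bank itself, usually around passage 5 to 8. Sequence at banking too, so the result describes what you froze. Repeat STR on each working bank, every ten passages or so, and whenever growth changes.

Test for mycoplasma before banking, and freeze a few early vials and a cell pellet from every culture now, while you wait for results.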